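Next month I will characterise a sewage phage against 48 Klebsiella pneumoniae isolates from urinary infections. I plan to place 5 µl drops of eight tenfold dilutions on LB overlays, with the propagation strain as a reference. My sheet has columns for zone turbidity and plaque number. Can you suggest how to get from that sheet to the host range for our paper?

Your sheet cannot settle isolates giving turbid zones without plaques. Most won't amplify the phage in broth, but some clinical K. pneumoniae do.

Inoculate each, growing exponentially in LB, at 0.1 phage per cell. Compare cell-free titres on your reference strain before and after 24 hours of shaking at 37 °C. Include sterile-medium, uninfected-isolate and reference-strain controls, and repeat independently. Don't claim that an increase proves your bulk stock grew, since a selected variant or liberated prophage remains possible. Publish consistent increases beyond assay error under "amplifies in broth", separate from the plaque-forming hosts.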